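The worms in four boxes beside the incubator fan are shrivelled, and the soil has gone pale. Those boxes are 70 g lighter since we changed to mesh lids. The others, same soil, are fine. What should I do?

Those boxes have dried out, because the fan is pulling moisture through the mesh. Move them out of the draught and replace the missing 70 g with deionised water at incubator temperature. Spray it on in three or four portions over several hours, since dry soil wets poorly and water poured in at once will pool at the bottom. Put any badly shrivelled worms on damp paper in a covered dish in the meantime. Those that are going to recover should plump up and respond to touch within a day or so. Remove and record any dead ones promptly.

Go back to the old lids, or use solid lids with a few small air holes, on all the boxes so that they stay alike. If you need the mesh, cover most of it and put a baffle between the fan and the shelves without blocking circulation. An open tray of water also helps. Weigh the other boxes now, as they may be drying too even though the worms look well.

For the next week, weigh every box every day or two and top up to its starting weight, allowing for added food. Once losses are small, weekly is enough, with positions rerandomised each time. Aim to keep the water content within 10% of its starting value. For scale, 500 g of dry soil at 35% moisture holds 175 g of water, so 70 g would be 40% of it.

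If these boxes are part of a test, record the deviation and treat their growth and reproduction data as compromised, even if the worms recover. Decide on exclusion now, before you see the counts, and report the results with and without them. You can probably carry on if the four are spread across treatments, but I'd restart if they take out most of one treatment or leave too few controls. If they're only culture boxes, give the survivors a few weeks of good feeding and use other worms for your next test.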